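A plate feeding assay is meant to show whether bacteria need a receptor to take iron from transferrin. I read that with barely enough chelator to stop background growth, a receptor mutant can still thrive. Some iron probably escapes from transferrin and enters through another transporter, so the receptor looks unnecessary.

My other reading was on vinculin, an adhesion protein held shut by two internal contacts. The familiar activating mutation weakens just one. The other keeps the protein too closed to form droplets with its partner talin, so both must be broken. In each case, something supposedly eliminated carries on by a second means.

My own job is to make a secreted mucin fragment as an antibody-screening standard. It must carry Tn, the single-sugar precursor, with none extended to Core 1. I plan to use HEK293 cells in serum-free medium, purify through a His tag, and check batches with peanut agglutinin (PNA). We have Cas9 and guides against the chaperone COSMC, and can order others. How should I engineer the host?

The convenient edit would block one source of support for an enzyme, while my specification demands that its output stop altogether. Any alternative support would defeat that. COSMC corresponds to the iron receptor or the first vinculin contact, and lingering Core 1 to the growth or closure that persists. I could end up calling an antibody Tn-reactive when it actually binds a contaminating longer glycan. Nor can I copy the chelator adjustment, because harsher staining would leave that glycan on my protein. Vinculin is the better guide to a remedy.

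HEK293 cells with every COSMC allele disrupted can still bind PNA weakly, probably because the supposed pseudogene COSMC2 keeps a little of the synthase C1GALT1 working. I must therefore remove both chaperones or the enzyme. I'll target C1GALT1, confirm every allele, and check PNA binding after neuraminidase. Since cell staining cannot say what one protein carries, I'll verify the purified fragment by mass spectrometry.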